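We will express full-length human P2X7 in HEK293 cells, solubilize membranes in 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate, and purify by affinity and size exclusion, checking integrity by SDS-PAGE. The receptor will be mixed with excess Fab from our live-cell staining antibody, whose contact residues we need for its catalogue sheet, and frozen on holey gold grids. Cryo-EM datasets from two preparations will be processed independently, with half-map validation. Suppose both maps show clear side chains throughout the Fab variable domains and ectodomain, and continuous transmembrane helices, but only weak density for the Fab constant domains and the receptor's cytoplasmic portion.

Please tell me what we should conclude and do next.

The weak regions matter only if they could hold part of the answer, and that looks unlikely. Fab constant domains swing about the elbow and often blur while the variable domains stay fixed on the antigen. The cytoplasmic portion may be mobile or partly disordered in detergent, but an antibody that stains intact cells binds on the other side of the membrane. More particles might sharpen both regions while leaving the contact list unchanged.

A shortage of Fab would be more troubling, since the trimer offers three sites, and averaging filled with empty ones could smear the interface. Here Fab is in excess, and clear side chains throughout the variable domains show that occupancy was sufficient. The generous detergent concentration could strip lipids and distort the receptor, but continuous transmembrane helices and an ordered ectodomain argue against damage reaching the epitope. Substantial cleavage of the tail should show on the planned gel.

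There remains a small risk that the purified receptor favours a different gating state from the one on cells. That would matter for a claim of state selectivity, but it is very unlikely to create a false, well-ordered binding site. Fitting to noise is similarly implausible with two preparations processed independently and validated by half-maps.

I would conclude that these data support a residue-level epitope and proceed to the catalogue sheet without further sample preparation or collection. Refine the ectodomain and variable domains in the usual way, and list the contacts seen in both maps at a stated cutoff, such as 4 Å, in human P2X7 numbering. The entry can describe an extracellular epitope determined by cryo-EM, and the poorly resolved portions can stay unmodelled.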